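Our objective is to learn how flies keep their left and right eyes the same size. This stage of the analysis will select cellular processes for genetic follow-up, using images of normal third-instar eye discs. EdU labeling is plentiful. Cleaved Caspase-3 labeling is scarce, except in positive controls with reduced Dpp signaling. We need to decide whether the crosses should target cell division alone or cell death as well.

Ordinarily, sparse staining beside a bright control would eliminate apoptosis, but anti-cleaved Caspase-3 can register induced death and still miss normal progenitor loss. Selection will therefore wait until we stain normal siblings for cleaved Dcp-1 (1:200) and calculate positive pixels over total pixels in the eye field anterior to the furrow. A band may or may not appear there; the scant evidence is inconsistent across labs, making our own check essential. Signal will prompt combined *reaper*, *hid* and *grim* knockdown to test specificity and adult symmetry. Blank staining will leave apoptosis unresolved.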